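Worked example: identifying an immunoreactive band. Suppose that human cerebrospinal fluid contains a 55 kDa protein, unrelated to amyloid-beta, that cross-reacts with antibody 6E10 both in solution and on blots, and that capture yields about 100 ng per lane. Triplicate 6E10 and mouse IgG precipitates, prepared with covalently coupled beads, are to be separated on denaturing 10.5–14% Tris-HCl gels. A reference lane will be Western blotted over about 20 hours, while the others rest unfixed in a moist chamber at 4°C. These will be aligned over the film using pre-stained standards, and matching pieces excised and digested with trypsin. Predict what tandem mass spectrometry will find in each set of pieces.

Let's imagine that the blot looks clean, yet we identify the wrong protein or nothing at all. The step our controls cannot see is the excision, because we locate the band in one lane and cut it from others that have sat unfixed for 20 hours. Could the protein have diffused away?

For an SDS-coated 55 kDa protein in cold gel of this density, we can take a rough diffusion coefficient of 1 to 5 × 10⁻⁸ cm² per second. Over 72,000 seconds, the square root of 2Dt gives about 0.4 to 0.8 mm. The band broadens, but its centre stays put, and a piece 2 to 3 mm tall retains most of it. We start with 100 ng, or about 1.8 pmol, so even 10% recovery leaves 180 fmol, ample for identification. We would need several millimetres of spreading or misalignment to lose it, which is unlikely with a moist gel and pre-stained standards.

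Could we instead mistake a neighbour for the target? Antibody heavy chain runs near 50 kDa, and albumin is not far above. Covalent coupling reduces antibody shedding without abolishing it, so we may see both. However, they are recognisable and should also appear in the mouse IgG pieces, and modern tandem mass spectrometry can identify our target in such a mixture.

We therefore expect multiple tryptic peptides from the cross-reacting 55 kDa protein in all three 6E10 pieces, with few or none in the matching IgG pieces. Both sets will probably contain keratins, trypsin, and some albumin and immunoglobulin. We expect no amyloid-beta peptides attributable to the band, and the protein's selective enrichment should reveal its identity.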